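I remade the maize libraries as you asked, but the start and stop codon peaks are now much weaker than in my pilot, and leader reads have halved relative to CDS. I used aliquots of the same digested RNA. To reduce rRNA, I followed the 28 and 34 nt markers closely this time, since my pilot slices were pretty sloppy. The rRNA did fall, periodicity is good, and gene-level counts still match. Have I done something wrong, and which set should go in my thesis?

You haven't botched anything. The tighter cut most likely removed short footprints that your pilot slices kept. Ribosomes with a vacant A-site protect only about 21 to 25 nt and can be enriched at starts, and possibly at stops and in leaders, so losing them can weaken those signals while periodicity and gene counts look fine. Their share varies between labs, and the leader effect is uncertain in maize. A cut beginning at 28 nt also loses ordinary, slightly shorter plant footprints. Using the same digested RNA rules out harvest and digestion.

To check it, plot the pilot's read lengths separately for leaders, starts, stops and CDS bodies, looking for periodic short reads enriched in the first three. Then subsample the pilot to match the new length distribution and redo the metagenes, with offsets calibrated for each length. If the peaks weaken and leader reads halve, you have your explanation. If not, run both sets through an identical pipeline and check for changes in ligation reagents or PCR.

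For the thesis, use the new set for gene-level results, with the pilot as supporting evidence. Use the pilot for start, stop and leader analyses, provided it is replicated and the slices were comparable between samples. Don't pool the sets, and include the comparison as a short methods figure with the size windows stated, since neither gives an unbiased absolute leader ratio.

Another round is only worthwhile if uORFs or initiation are central to your conclusions. In that case, cut about 20 to 38 nt consistently and remove rRNA with biotinylated oligos against the commonest contaminants in your pilot. Report short, long and combined footprint densities.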